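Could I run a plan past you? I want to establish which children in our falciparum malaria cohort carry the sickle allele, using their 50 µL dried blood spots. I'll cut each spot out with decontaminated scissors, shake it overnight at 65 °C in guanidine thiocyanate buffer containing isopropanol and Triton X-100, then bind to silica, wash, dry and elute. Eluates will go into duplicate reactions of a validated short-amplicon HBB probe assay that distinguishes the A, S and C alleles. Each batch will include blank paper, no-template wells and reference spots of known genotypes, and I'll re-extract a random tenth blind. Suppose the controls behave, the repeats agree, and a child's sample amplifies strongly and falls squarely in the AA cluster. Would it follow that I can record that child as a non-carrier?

Let's start in the blood spot, where the DNA we want sits mainly in white cells. A 50 µL spot holds very roughly a microgram or two, representing hundreds of thousands of HBB copies. Some will stay in the paper, some will break during the hot overnight incubation, and some will never leave the silica. None of these losses can favour A over S, which differ by one base. Chance loss of an allele matters when only a handful of copies reach the well, and strong amplification in duplicate argues against that. The short amplicon also tolerates fragmentation.

Next we ask what else reaches the eluate. Parasite DNA may be plentiful, but it has no HBB target. Globin RNA may come through, but without reverse transcription it should contribute essentially nothing. Haem or guanidine could inhibit the reaction, although we would then expect a weak or displaced signal. Contamination would have to overwhelm the child's own DNA to hide S, which is implausible with a whole spot, decontaminated scissors and clean blanks.

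Transfusion deserves a thought in a malaria cohort, since donor red cells can mislead a haemoglobin protein test. Those cells have no nuclei, however, and donor white cells are normally a small, short-lived minority. A transfused carrier should therefore still show S. A marrow transplant could replace the genotype, but that would be exceptional and known from the history.

Finally, in the reaction itself, a rare variant under a primer could silence the S chromosome, and repeats would reproduce the error. Nothing here suggests that, and the assay is validated. A thalassaemia allele or deletion could also appear as AA, but that child would still lack the sickle allele.

I would go ahead as planned and record the child as a non-carrier of the sickle allele. The risk of a hidden S looks very small, and I am confident in that reading, which makes no claim about other globin disorders.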